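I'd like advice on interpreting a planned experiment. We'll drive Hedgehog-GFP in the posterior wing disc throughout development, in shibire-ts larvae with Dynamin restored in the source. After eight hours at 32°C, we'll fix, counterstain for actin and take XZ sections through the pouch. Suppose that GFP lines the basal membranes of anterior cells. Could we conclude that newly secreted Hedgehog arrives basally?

Your conclusion concerns the last eight hours, but your label will have been accumulating for days. Whenever a drain is shut on an existing pool, the final distribution mixes what arrived later with what was already there. A snapshot cannot separate them, and the sheer amount present may also affect where things settle.

In your discs the drain is endocytosis, and the pool is the gradient laid down before warming. Basal GFP might be older Hedgehog that has redistributed, or a consequence of high total dose. You would be crediting it to new secretion and overstating the basal share.

So you could claim only that Hedgehog accumulates basally under a block after constitutive expression. When it is induced as the block starts, it forms apically biased puncta and leaves no such basal lining.

To locate the new protein, add Gal80ts and shift from 18°C to 32°C, so that both clocks start together. Run your present genotype alongside, with uninduced and unblocked controls, and take full-depth stacks, lumen included, every 0.5 µm. Report the result as a site of accumulation, since these images won't establish a route and fixation can destroy thin basal protrusions.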